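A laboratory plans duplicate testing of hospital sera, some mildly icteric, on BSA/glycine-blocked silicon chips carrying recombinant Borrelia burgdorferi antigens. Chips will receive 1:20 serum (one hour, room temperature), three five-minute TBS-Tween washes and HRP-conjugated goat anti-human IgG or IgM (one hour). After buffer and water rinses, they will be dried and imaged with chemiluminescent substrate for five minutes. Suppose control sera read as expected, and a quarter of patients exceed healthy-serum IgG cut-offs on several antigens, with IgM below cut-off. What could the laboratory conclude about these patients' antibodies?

I'll follow the antibody from the serum to the image. At 1:20, it can bind the Borrelia antigens, stick to the blocked surface or stay in solution and be washed away. Sticky IgG or antibodies to BSA would light up the surrounding surface too, so they are a poor explanation for distinct antigen signals above local background. Cross-reactive antibodies could bind an individual antigen, particularly flagellin, but become a less likely explanation when several different antigens react.

Bilirubin enters with the icteric sera, and I wonder about it because it can absorb blue light and interfere with peroxidase chemistry. To matter, though, it must still be there when substrate arrives. A mild excess is diluted twentyfold, stays largely bound to soluble albumin, and leaves during three detergent washes and the later rinses. Any trace should be negligible, and would tend to lower the signal rather than create positives.

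The retained antibody then captures its class-specific conjugate, and unbound conjugate is rinsed off. Drying leaves the complexes in place, although it could cost some HRP activity before the light is collected. The controls and healthy sera go through the same step, and the controls read as expected, so I see no sign of a loss large enough to alter the calls or selectively erase IgM.

I would conclude that about a quarter of these patients have IgG recognising several B. burgdorferi antigens, with no IgM detectable above this assay's cut-off, and that the mild icterus doesn't undermine that reading. This is the pattern of an established, class-switched response, consistent with past exposure or infection beyond the earliest stage. Because IgG can persist for years, it doesn't distinguish active from resolved infection, so diagnosing an individual still rests on clinical history and standard confirmatory serology.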